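Beyond an optimum, extra input reduces useful output.

Bacteria can be induced to make smURFP, a protein that needs a pigment to fluoresce. Weak induction gives mostly pigmented protein. Strong induction gives mostly empty protein, probably because the cells cannot make pigment fast enough to keep up.

Analysts mapping salicylate in tissue by mass spectrometry can boost its signal by adding peracetic acid to a sprayed coating. Doubling the best dose turns the gain into a loss, with coarser crystals probably contributing. The mechanisms differ, but both cases punish the forceful setting.

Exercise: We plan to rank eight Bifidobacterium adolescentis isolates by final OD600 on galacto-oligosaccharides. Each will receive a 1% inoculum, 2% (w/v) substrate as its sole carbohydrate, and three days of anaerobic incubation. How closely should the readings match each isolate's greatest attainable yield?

Solution: Only one ample dose is examined, so any hump in the response would go unseen. Substrate takes the place of inducer or additive, and biomass that of pigmented protein or signal. Readings may fall short, and unequal optima could scramble the ranking.

This is a suspicion for these isolates, but biomass can fall with increasing oligosaccharide: 2% 2′-fucosyllactose almost halves the yield of one B. infantis strain, by an unknown mechanism. Before ranking, test 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate for 72 hours, with no-sugar controls. Confirm each peak, report its concentration, and calculate the shortfall as 1 − (OD at 2% / peak OD).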